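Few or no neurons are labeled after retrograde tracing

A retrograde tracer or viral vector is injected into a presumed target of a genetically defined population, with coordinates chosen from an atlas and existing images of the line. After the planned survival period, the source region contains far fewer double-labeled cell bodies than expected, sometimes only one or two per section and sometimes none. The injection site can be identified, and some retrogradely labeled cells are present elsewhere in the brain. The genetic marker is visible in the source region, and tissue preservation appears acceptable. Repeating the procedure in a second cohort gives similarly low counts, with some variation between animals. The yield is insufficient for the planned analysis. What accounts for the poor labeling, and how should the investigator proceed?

Most likely, this population projects only sparsely to the injected site. Labeling elsewhere shows that the tracer works, and two similar cohorts argue against a chance miss. Fibers in existing images of the line may belong to other marker-positive cells or merely pass through.

Before repeating, map the projection forward. For a Cre line, inject 50 to 100 nL of Cre-dependent AAV encoding a cell fill and tagged synaptophysin into the source on one side in two or three animals. Examine the target after three to four weeks.

- If boutons are scarce despite bright labeling of most of the source population, the projection is probably weak or absent. Choose a target with dense terminals in these brains, since reporter-cross images can miss projections. If few source cells were labeled, try a larger injection first.
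- If boutons lie beside or well beyond the old injections, placement or coverage is responsible. Recenter the coordinates and use two or three deposits.
- If dense boutons overlap the old injections, suspect poor uptake, especially viral tropism, since AAVretro and CAV-2 each miss some cell types. Try 0.5 to 1% CTB or 2 to 4% Fluoro-Gold.

Meanwhile, immunostain spare sections for both labels, since faint signal causes undercounting. Plentiful tracer-positive, marker-negative neurons in the source would suggest that a neighboring cell type supplies the projection.

If the pathway proves real but sparse, count every section or quantify the anterograde terminals instead.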